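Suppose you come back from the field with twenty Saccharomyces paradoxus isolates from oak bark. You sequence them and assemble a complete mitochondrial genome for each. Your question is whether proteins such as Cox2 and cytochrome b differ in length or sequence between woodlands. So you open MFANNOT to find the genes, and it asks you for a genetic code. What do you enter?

Enter 4, the mold mitochondrial code. I know that table 3 has yeast in its name, but it lets MFANNOT start genes at AUA, which is common in AT-rich flanks and is not an established initiator here. Many of your proteins would gain false N-terminal extensions. Table 4 has the same stops and avoids those starts. Now, keep only the coordinates, because table 4 misreads CUN and AUA for this species. Join the exons and translate them yourself with table 3. You locate with 4, and you translate with 3.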